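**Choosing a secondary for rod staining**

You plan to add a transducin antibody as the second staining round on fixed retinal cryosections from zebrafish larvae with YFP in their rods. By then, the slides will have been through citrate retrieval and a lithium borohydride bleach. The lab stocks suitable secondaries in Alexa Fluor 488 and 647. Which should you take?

1. **Start from 647.** Boiling in citrate quenches GFP, but YFP in this tissue can come through both that and the bleach. Ordinary imaging cannot tell it from a 488 dye, so rods could look stained with no antibody bound.
2. **Test spare slides before considering 488.** Labs do not all get the same outcome, so check our fish under our conditions. Photograph unstained sections before and after the full treatment, using the exposure planned for transducin.
3. **Process a non-transgenic sibling alongside.** This shows how much green comes from treated tissue alone.
4. **Cut the no-primary control from the YFP fish.** Tissue without the transgene cannot reveal leftover reporter.
5. **Image the chosen channel before restaining.** Dye from the first round can linger too.
6. **Retest after changing line, age, fixation or heating.** The earlier answer may no longer hold.
7. **Choose by the comparison.** Either secondary will do if treated YFP sections are as dim as the sibling. If they are brighter, or untested, keep green as a rod marker in every round and take 647.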